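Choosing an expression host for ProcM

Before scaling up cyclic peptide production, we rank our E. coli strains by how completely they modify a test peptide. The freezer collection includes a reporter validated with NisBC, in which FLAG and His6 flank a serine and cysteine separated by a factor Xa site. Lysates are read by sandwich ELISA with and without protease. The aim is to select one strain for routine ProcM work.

Most people would give the stock reporter a ProcM leader and transform every strain. All the hosts could then look useless for the same reason: the tags belong to the substrate, and ProcM may fail on a FLAG-bearing core despite accepting many natural ones.

1. Build an HA/His6 reporter with the ProcM leader first. HA is much less charged than FLAG and can rescue ring formation.
2. Compare it with the FLAG version in a single host. Support for this swap is limited, so it needs checking in your construct.
3. Capture by His6, detect the other tag, and divide the digested signal by the mock-digested signal. Multiply by 100 for percent resistance, which reflects the thioether holding the tags together.
4. Include a culture without synthetase and an alanine mutant of each ring residue, because incomplete digestion also leaves signal.
5. Rank strains only when a reporter clearly exceeds those controls. If neither does, check a natural substrate for dehydration, at 18 Da lost per site, to separate enzyme trouble from substrate trouble.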